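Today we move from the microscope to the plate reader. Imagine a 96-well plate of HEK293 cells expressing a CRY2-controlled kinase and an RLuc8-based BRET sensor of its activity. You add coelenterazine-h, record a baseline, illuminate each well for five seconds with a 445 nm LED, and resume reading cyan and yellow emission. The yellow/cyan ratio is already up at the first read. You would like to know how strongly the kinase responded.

Before you answer, consider what the LED does to your reporter. Light near 440 nm temporarily dims RLuc8 with coelenterazine-h, and cyan suffers more than yellow. With fractional losses c and y, your ratio is multiplied by (1 − y)/(1 − c). Lose a tenth of the cyan alone, and you see an 11% response with no kinase involved. Recovery takes up to about two minutes.

So give up CRY2's absorption peak. Fit a 490 nm source, filter out its tail near 440 nm, and deliver one 100 ms pulse, starting around 55 µW/cm² at the cells. CRY2 still responds there, while the reporter is spared. Settle on the lowest dose, irradiance times duration, that reliably sends red-tagged CRY2 to the membrane under a microscope.

Then give every plate some wells containing sensor and substrate but no CRY2, and flash them identically. Their ratio should stay flat. Dark wells cannot tell you this, because the disturbance needs light. These settings rest on limited work in HeLa cells, so let those illuminated wells decide whether they suit your reader.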